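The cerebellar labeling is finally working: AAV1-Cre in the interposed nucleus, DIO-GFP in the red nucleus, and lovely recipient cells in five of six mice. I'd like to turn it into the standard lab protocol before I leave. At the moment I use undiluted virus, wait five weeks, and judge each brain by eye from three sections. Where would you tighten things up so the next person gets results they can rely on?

The first thing I'd tighten is the evidence that these are recipient cells. AAV1 also travels retrogradely, and some red nucleus neurons send collaterals to the interposed nucleus. Labeling can still be mostly anterograde, but this varies between pathways and labs, so check yours. Coinject fluorescent CTB in two or three mice and count its overlap with GFP. Little overlap is reassuring. If it is substantial, label interposed terminals separately and see whether the GFP cells follow them rather than the CTB cells, within the reporter's spread. If they don't, or the two patterns coincide, the protocol should describe a potentially mixed population. Add two mice without Cre for each reporter lot to measure leak.

Next, replace "undiluted" with an actual titer and lot number, since transsynaptic spread generally needs around 10^13 vg/mL. Record volumes, rates, coordinates and mouse age, and use single-use aliquots. Keep five weeks, since it works, but check the interposed nucleus with NeuN because high Cre expression can be toxic.

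For scoring, count every third or fourth section through the contralateral red nucleus with fixed imaging settings. Verify the injection with Cre staining, and set placement and cell count criteria in advance, using your five good brains as the reference range. Include images of the sixth and, if you can find it, the reason it failed.

Before you leave, have your successor run two or three mice from the written protocol alone. Their questions will show you what's missing.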